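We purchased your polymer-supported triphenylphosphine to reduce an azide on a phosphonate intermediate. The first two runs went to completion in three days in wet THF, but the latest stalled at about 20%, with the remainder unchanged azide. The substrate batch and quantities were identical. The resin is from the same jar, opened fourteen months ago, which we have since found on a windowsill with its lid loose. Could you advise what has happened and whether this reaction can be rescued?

Most likely, air has oxidised much of the resin to phosphine oxide, helped by sunlight and warmth. Since the remaining azide is intact, the reaction should be recoverable.

1. Filter off the resin, wash it well with THF and concentrate the filtrate gently. Keep the beads, which may hold some product as the iminophosphorane.
2. Swell 2 to 3 equivalents of fresh resin in peroxide-free THF (about 10 mL per gram) for 30 minutes, add your material and shake under nitrogen.
3. Once the azide has gone, add about 10 equivalents of water and continue your usual procedure. If the amine is slow to release, warm to 40 °C, watching for ester hydrolysis.

Test your THF with a peroxide strip first, because peroxides would also destroy the new resin. Check the water content too, as a large excess shrinks polystyrene beads and slows the reaction.

To confirm the cause, run a gel-phase phosphorus NMR on unused beads swollen in CDCl3. The phosphine appears near −6 ppm and its oxide near 25 to 30 ppm.

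If you cannot wait for resin, 1.2 to 1.5 equivalents of ordinary triphenylphosphine will work, although you will have to separate its oxide. Replace the old jar, and store the new one tightly closed under nitrogen, somewhere cool and dark.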